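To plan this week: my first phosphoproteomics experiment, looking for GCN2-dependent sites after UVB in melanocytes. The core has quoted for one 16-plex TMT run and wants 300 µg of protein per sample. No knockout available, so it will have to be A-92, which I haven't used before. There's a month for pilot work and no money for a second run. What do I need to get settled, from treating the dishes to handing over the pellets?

My first job is to find an A-92 dose that inhibits GCN2 without causing stress itself. It can activate PERK at around 10 µM and above, which could spoil my only run.

1. This week, I'll agree the design with the core: DMSO, A-92, UVB plus DMSO and UVB plus A-92, with four independent replicates each. I'll confirm lysis buffer, phosphopeptide enrichment, fractionation and an unenriched aliquot for protein normalisation. I also need to ask about melanin removal, since it interferes with protein assays and chromatography.

2. I'll measure yield from one dish and start expanding now, because melanocytes grow slowly. The target is 450 µg per sample, provisionally one or two 15 cm dishes.

3. In week two, I'll try about 10, 25 and 50 mJ/cm² of metered UVB, harvesting at 30, 60 and 120 minutes. I want the mildest, earliest condition that clearly raises phospho-GCN2 (Thr899) and phospho-eIF2α (Ser51).

4. In week three, I'll test 0, 0.3, 1, 3, 5 and 10 µM A-92, with and without UVB, pretreating for an hour. The right dose is the lowest that prevents the UVB-induced rise in phospho-eIF2α, relative to total, without raising it or lowering puromycin incorporation on its own. GCN2 autophosphorylation can stay strong at that dose, so chasing the Thr899 band risks overdosing or rejecting a working drug. This may not hold in every cell type, so I'll blot both and check the eIF2α suppression against GCN2 siRNA or a second inhibitor. If no dose qualifies, I'll hold the run and try GCN2iB at around 1 µM.

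5. Week four is a full rehearsal. I'll irradiate lid off under a fixed volume of PBS, sham-treat the controls and return each dish's own medium, since fresh growth factors alter phosphorylation.

6. At harvest, I'll process one complete replicate at a time in random order, wash and scrape in ice-cold PBS with phosphatase inhibitors, spin, drain and snap-freeze. Pellets stay at −80 °C and travel on dry ice.

Before handing anything over, I'll blot a reserved aliquot of every sample for phospho and total eIF2α, with a fifth replicate set frozen as a spare. Hits will come from the UVB by drug interaction, and I'll call them A-92-sensitive until siRNA or a second inhibitor confirms GCN2 dependence.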